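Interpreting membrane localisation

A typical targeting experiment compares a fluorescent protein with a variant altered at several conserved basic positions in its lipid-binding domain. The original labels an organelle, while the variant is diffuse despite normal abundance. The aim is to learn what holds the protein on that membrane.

Several residues were changed at once, so more than one interaction may be gone. The TKS5 PX mutant R42A/R93A is an example. R42A removes detectable phosphoinositide binding but leaves MT1-MMP association and most endosomal recruitment, while R93A does roughly the reverse.

Before attributing localisation to lipids, make single substitutions and assay each for lipid binding and co-immunoprecipitation with that domain's candidate partners, including the organelle marker. Compare organelle intensities at equal expression using mutants defective in only one activity. Some domains yield no such mutants, and combined mutations establish only that the intact domain is needed.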